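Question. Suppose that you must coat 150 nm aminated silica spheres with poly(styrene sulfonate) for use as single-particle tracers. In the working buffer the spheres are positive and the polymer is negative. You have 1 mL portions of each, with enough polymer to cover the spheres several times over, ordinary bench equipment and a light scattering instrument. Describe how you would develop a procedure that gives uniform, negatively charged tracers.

Model answer. Each particle must pass from one sign of charge to the other. A suspension can be stable at either end of that change yet unstable midway, when converted and unconverted particles attract. Any procedure that staggers the conversion prolongs their chance to meet.

Here, spheres dripped in early would become negative and might capture the bare spheres that follow. The supposed single tracers would then be oversized clusters. Several drip rates might all allow this to a similar extent, giving a false impression of a robust method. This is the probable explanation for aggregation during slow coating of liposomes, but for silica it is a suspicion that needs testing.

I would therefore extend the rate comparison to almost instantaneous addition. After recording the bare spheres' size, polydispersity and zeta potential, I would add spheres to vigorously stirred excess polymer over 200 seconds, over four seconds and in one quick shot, with replicates. Zeta potential would confirm coating, but I would rank the batches by size and polydispersity against baseline, and inspect the best by electron microscopy. Only if the shot also failed to help would I dismiss rate. Should clusters persist, I would both halve and double the polymer concentration, since a shortage promotes aggregation but extra polymer can also enlarge particles.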